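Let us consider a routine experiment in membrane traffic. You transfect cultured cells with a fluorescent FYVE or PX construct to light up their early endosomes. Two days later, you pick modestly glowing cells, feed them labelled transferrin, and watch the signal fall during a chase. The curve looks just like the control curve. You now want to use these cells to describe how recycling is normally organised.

The marker occupies PI3P in a living cell, and early endosomes need that lipid to supply the pericentriolar recycling compartment. Your label can therefore work like a Vps34 inhibitor. Rab11a disperses, yet transferrin still gets out on time, and modest brightness offers no assurance.

So look at the compartment itself. Stain Rab11a and γ-tubulin, take confocal stacks, and compare the centrosomal cluster with those in untransfected cells and cells expressing a non-binding probe. The probe evidence is largely qualitative and from fibroblasts, so check your own cell type.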